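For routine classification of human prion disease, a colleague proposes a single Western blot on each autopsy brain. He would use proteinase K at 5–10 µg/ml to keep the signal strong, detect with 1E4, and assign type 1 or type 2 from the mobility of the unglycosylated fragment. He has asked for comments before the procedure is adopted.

I would not approve typing at this dose. It preserves signal, but the signal misleads: 1E4 shows lightly digested type 1 at around 19 kDa, the size that normally identifies type 2. Largely protease-sensitive abnormal protein can look the same. Anyone watching for oversized fragments as the sign of underdigestion would miss the problem, because this shift is downward.

The procedure should require more than 25 µg/ml, for instance a one-hour incubation with 50 µg/ml at 37 °C, and add a parallel 3F4 blot. Each run needs controls at uniform load and exposure, with type 1 reading 21 kDa, type 2 reading 19 kDa and non-CJD brain showing nothing. If they pass, he can classify by the dominant unglycosylated band. If they fail, he should hold the results and troubleshoot.

His concern about losing signal is fair, as some diseased brains will now be blank. For these, he should seek abnormal protein, without assigning a type, on 3F4 histoblots of frozen sections beside non-CJD tissue (thermolysin, 150 µg/ml, 70 °C, one hour). I recommend adopting the procedure once it is amended.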